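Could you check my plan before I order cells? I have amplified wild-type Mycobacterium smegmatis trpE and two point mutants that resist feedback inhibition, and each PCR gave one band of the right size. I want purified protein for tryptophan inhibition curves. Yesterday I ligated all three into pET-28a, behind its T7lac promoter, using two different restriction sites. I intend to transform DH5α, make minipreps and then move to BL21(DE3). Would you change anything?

Your route is sound, so go ahead with DH5α. I would worry if these mutants sat behind a constitutive promoter that E. coli recognizes, such as hsp60. Such constructs can yield no correct clones even though the wild type clones normally, probably because the unregulated enzyme harms the host. Those ligations are best electroporated straight into the mycobacterium. Your promoter, however, needs T7 RNA polymerase, which DH5α lacks, so the genes will stay essentially silent while you build the plasmids.

Transform each ligation alongside a vector-only control, and plate on LB with 50 µg/mL kanamycin. Pick about four colonies per construct, prepare plasmid and check it by digestion. Sequence the whole insert and both junctions to confirm the intended substitution and the reading frame of the tag.

Then move the verified plasmids into BL21(DE3). Keep the starter cultures uninduced so that the lac repressor holds expression down, and add IPTG only when the production cultures reach mid-log phase. Nothing in this project calls for competent mycobacteria.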